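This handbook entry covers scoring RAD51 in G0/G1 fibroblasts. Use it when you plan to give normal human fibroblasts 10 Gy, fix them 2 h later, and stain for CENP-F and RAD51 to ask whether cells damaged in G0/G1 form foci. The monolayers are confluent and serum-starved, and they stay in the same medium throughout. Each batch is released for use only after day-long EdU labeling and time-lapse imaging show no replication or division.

The usual approach assigns phase by CENP-F, which reports only the phase at fixation. That misleads in dividing cultures, where irradiated cells can pass through mitosis and show foci in G1. These monolayers are verified as nondividing, so that route is closed.

1. Calibrate CENP-F against a cycling culture, because the threshold needs positive cells.
2. Stain sham coverslips alongside irradiated ones to establish background.
3. Count foci in CENP-F-low nuclei. Since no cell has divided, report the result as the G0/G1 response without adding a mitotic block.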